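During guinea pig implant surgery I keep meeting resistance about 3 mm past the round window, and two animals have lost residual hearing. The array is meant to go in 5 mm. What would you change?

I'd change the insertion angle first, and stop at the first resistance, since pushing on could explain both hearing losses. A repeatable stop at 3 mm most likely means the tip is meeting the outer wall at the basal bend. Widen the bulla opening and extend the round window anteroinferiorly, or make a small basal cochleostomy, so that you can aim along scala tympani.

The next possibility is an array that is too thick or stiff, because the scala narrows quickly beyond the base. Try both approaches in a few cadaver ears. If a new angle gets you to 5 mm, it was trajectory. If it always stops at the same depth, try a thinner, softer array, around 0.3 mm at the tip, and check that the shaft isn't wedging at the entrance. Micro-CT or histology of the two affected ears can show buckling or basilar membrane injury.

In surgery, insert over a minute or two, avoid suctioning perilymph and seal with a little fascia. Record compound action potentials or cochlear microphonics after opening and at each millimetre, and pause and withdraw slightly if they drop.

If 5 mm still takes force, accept a shallower insertion with the contacts spaced to suit. Dexamethasone may limit inflammation, but won't rescue a torn basilar membrane.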